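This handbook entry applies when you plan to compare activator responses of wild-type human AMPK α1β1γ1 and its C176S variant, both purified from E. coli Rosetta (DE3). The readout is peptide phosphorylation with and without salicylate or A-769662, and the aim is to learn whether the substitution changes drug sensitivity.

1. Purify both in parallel and blot for pSer108, pThr172 and total β. Expect β1-Ser108 phosphate only in wild-type.
2. Do not read a weak response to either drug alone as misfolding. That phosphate stabilises the drug-binding pocket, so untreated C176S starts at a disadvantage.
3. Confirm function with A-769662 plus AMP, which activate the untreated mutant synergistically.
4. Try dephosphorylating both proteins or, for activated enzyme, giving both CaMKK2 and MgATP until both sites plateau. Check occupancy, preferably by mass spectrometry.
5. Compare drug responses only once phosphorylation matches, since unequal phosphate otherwise confounds the mutation's effect.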